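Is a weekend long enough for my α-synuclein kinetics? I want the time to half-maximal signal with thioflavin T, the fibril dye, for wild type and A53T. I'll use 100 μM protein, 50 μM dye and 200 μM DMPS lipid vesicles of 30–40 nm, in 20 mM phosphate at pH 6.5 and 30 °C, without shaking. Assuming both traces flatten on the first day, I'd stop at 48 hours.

Stopping at the first plateau is standard, and its weakness is that it misses later rises. In this DMPS assay it misranks E46K and G51D, which lag behind wild type at 100 hours and far outshine it at 400.

Your proteins, though, are wild type and A53T. Both level off within a day under exactly these conditions, so a short run captures their dye kinetics. Subtract the baseline, find when each replicate reaches half its plateau and compare those times. Stop at 48 hours as planned.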